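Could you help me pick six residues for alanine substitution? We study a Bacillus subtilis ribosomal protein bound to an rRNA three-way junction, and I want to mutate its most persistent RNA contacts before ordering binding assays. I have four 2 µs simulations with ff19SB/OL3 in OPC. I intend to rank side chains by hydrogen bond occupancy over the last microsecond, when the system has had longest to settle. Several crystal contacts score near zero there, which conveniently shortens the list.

Hold the primer order until you have repeated the simulations with ff14SB/OL3 in SPC/E. OPC can leave a complex intact for 500 ns and later disrupt its interface or an intricate RNA fold. Your final microsecond could therefore give the lowest scores to residues that really matter.

Start four replicas from the same crystal coordinates, with ion parameters suited to SPC/E and the same temperature and salt. Inspect them at 500 ns, then continue to 2 µs so that late changes are comparable.

For both sets, plot each interface bond and junction tertiary contact against time, especially those involving 2′-OH groups. Calculate protein and RNA RMSD separately. Count bonds below 3.0 Å and above 135°, then repeat at 3.5 Å and 120°, comparing only matching definitions.

Rank residues using periods when the complex is intact, and favor those that score well in both setups. Keep contacts lost only in OPC as candidates.

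Evidence for this interface loss is thin, and the tighter SPC/E interface is not necessarily correct. Include a disputed residue or two in your assays.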